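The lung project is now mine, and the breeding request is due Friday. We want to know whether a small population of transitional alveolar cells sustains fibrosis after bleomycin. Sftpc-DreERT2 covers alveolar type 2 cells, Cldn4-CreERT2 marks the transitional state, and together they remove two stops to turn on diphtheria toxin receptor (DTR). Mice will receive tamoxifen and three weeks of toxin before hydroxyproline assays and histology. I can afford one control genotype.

I should request Sftpc-DreERT2; DTR littermates without Cre and put them through the full bleomycin, tamoxifen and toxin schedule.

My reasoning is that unwanted killing roughly equals population size × fraction recombined × probability of lethal leak. I have no leak measurements, so population size has to guide me, and type 2 cells far outnumber our targets. Dre leaves most of them with only one stop, and repeatedly injuring this lineage can itself scar a lung. A Cldn4-CreERT2; DTR control would match the knock-in while escaping that injury, so a real benefit could appear smaller. Controls denied tamoxifen or toxin would miss it too.

The concern rests on sparse evidence from liver, so I need to test it here. I will give a few mice of the control genotype tamoxifen without bleomycin, follow with toxin or vehicle for three weeks, and measure cell death and collagen. A dark reporter will not reassure me, since very little receptor can sensitize a cell. My write-up will state that the Cldn4 knock-in and Cre effects remain unmatched.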